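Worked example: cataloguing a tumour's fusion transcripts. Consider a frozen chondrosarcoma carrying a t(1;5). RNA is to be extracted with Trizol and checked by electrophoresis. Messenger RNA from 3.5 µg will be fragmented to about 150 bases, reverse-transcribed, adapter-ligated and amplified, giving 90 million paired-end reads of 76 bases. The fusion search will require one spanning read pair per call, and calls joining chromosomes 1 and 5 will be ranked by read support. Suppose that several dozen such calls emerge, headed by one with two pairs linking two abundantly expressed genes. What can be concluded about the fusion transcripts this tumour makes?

No fusion transcript has been established, including the top candidate. Ligation, template switching and misalignment all create false joins, and among 90 million reads a one-pair threshold will readily admit dozens between two large chromosomes. Abundant transcripts contribute most to these chimeras, whereas a real fusion driven by a highly active promoter should usually yield far more than two pairs. Matching the t(1;5) adds little, since the calls were selected for that.

Compare other chromosome pairs to gauge background, check candidates against the breakpoint bands, and require junction confirmation by RT-PCR and sequencing from fresh RNA. The translocation may produce no fusion transcript at all, instead disrupting or deregulating a gene.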